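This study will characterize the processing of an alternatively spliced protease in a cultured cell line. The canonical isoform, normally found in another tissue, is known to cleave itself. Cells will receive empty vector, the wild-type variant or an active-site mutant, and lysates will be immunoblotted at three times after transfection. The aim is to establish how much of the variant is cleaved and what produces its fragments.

We will not assume that the mutant stays intact. It retains its cleavage sites, which cellular enzymes may cut, and splicing may alter the rate of autolysis. Published fragments will count as autolytic only if tested with an inactive mutant of this isoform in this cell type. Otherwise, both an intact mutant and nearly identical lanes remain plausible.

The primary measure will be the cleaved fraction, F / (F + L), where F is summed fragment signal and L is full-length signal, both background-corrected and unsaturated. Constructs will be compared at matched times, with attached and floating cells analyzed separately.

Fragments absent from the mutant will be classed as dependent on the construct's activity. An unchanged fraction will be taken to point to other proteases, and a partial decrease to both routes. Any role for other proteases will be reported as an inference.

Parallel samples lysed directly in denaturing buffer will control for breakdown during extraction. Activity will be judged separately by substrate cleavage, and no mutant will be rejected merely because it is fragmented.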